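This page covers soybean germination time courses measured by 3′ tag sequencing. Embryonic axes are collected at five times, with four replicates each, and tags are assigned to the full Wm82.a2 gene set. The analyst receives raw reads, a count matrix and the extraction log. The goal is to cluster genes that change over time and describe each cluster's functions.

Separate out ribosomal DNA models before clustering. Wm82.a2 lists dozens as genes, and changing rRNA content can turn them into a convincing cluster that passes ordinary significance filters.

1. Align model transcripts to nuclear, plastid and mitochondrial rRNAs, starting at about 90% identity across 100 bases. Descriptions are too unreliable for this. Leave ribosomal protein genes in, since they yield mRNA.
2. Plot each library's rRNA share of total reads by time and extraction batch, counting reads once. Oligo(dT) priming does not exclude all rRNA.
3. Remove flagged models, then normalize, test and cluster with one row per locus. Use counts per million non-rRNA tags for abundance, because tag counts need no length correction.
4. Give existing cluster sizes with and without flagged models. Because they share one profile, they can dominate a single cluster.
5. Review genes that follow rRNA share within a time point, as they may be missed copies or preparation effects.

These precautions have not been benchmarked, so compare both clusterings. Claiming a developmental change in rRNA requires an independent assay of unselected RNA.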